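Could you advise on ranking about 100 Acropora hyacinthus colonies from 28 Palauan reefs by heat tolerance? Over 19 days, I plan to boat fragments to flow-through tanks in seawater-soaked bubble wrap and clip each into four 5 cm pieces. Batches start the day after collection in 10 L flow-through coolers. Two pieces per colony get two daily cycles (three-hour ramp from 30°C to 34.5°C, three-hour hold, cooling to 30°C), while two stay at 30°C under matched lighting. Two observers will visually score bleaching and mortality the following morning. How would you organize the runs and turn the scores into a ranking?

I start with what the observers will see, which is lost pigment or lost tissue. Heat causes both, but so might collection, transport and clipping. If handling were responsible, though, the pieces held at 30°C would also pale or slough, since they share that history. Damp transport and clipping are usually well tolerated, so I expect little damage compared with two cycles to 34.5°C. Healthy controls would not exclude slight sensitization, but would make handling an unlikely explanation for large colony differences.

I also wonder whether naturally pale colonies would look sensitive even without any heat response. That could matter between close neighbours in the ranking, but starting scores and each colony's own controls should largely deal with it.

Finally, running each reef on its own day could make a slightly hot cooler look like a sensitive reef. A few tenths of a degree can matter here, so I would log every cooler's temperature, rotate cooler roles, and mix reefs within batches where boating allows.

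I would go ahead, with overlapping batches of roughly six to eight colonies, keeping the collection-to-start interval, ramp times and scoring hour fixed. I would split each colony's pieces between two heated and two control coolers, then have both observers score from 1 (no bleaching) to 5 (white) against a colour card under constant light. The ranking value is the mean heated score minus the mean control score, with the smallest difference most tolerant. I would record tissue death separately, since bare skeleton is also white, and rank colonies with heat-only mortality lowest. Colonies whose controls die or clearly bleach should be retested or left unranked. I would keep ties and report tolerant, intermediate and sensitive groups, because the extremes will be much firmer than adjacent ranks.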